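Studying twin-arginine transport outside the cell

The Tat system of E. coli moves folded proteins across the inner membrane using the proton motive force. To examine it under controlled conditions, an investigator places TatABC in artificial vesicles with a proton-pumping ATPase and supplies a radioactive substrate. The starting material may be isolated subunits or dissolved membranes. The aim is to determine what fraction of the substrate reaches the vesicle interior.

Success depends chiefly on restoring MPIase, an inner-membrane glycolipid. TatABC, ATPase and phospholipids alone transport almost nothing. Extracts of active membranes also fall short, probably because MPIase's hydrophilic glycan hinders its recovery. Secure purified E. coli MPIase before beginning.

1. Sonicate 13 mg of E. coli polar lipids at 20 mg/mL in 50 mM HEPES-KOH (pH 7.5), 1 mM dithiothreitol. Dissolve in 5% octyl glucoside on ice for 15 minutes.
2. Add 200 mg of Bio-Beads SM-2 and stir at 4°C for 30 minutes.
3. Introduce 1 µM F0F1, 100 µg each of TatB and TatC, and 100–1,000 µg of TatA. A titrated octyl glucoside extract of TatABC-overproducing membranes can replace the subunits. Leave that strain's cdsA under native control so its MPIase can rise.
4. Mix at 4°C for three hours or longer, discard the beads, and centrifuge for one hour at 170,000 × g.
5. Make separate liposomes with MPIase and dioleoylglycerol, each at 25% of phospholipid.
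6. Combine four parts proteoliposomes with one part of these liposomes, by phospholipid, to reach about 5% each. Freeze, thaw and sonicate three times, then extrude through a 0.4 µm filter.
7. Supply labeled precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C.
8. Treat with proteinase K (0.5 mg/mL, 25°C, 20 minutes), precipitate with trichloroacetic acid, and run a gel.

Transport is the ratio of protected substrate to input, adjusted for loading. Include the precursor band, since leader peptidase may be too dilute to cleave the signal.

Protection should vanish without TatABC or F0F1, with a protonophore, with detergent at digestion, and with a twin-lysine signal. That mutant still binds these membranes, so pelleting with vesicles does not prove entry. The evidence comes from a single laboratory, so verify the MPIase dependence using donors supplemented only with dioleoylglycerol.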